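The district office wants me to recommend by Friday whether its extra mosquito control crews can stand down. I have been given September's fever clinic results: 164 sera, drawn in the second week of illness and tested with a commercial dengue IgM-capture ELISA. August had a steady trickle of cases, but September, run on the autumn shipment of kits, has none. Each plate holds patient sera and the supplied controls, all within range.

Standing down depends on these plates having been able to detect dengue. Some kits use biotinylated IgM as positive and cutoff controls. It binds the plate and streptavidin directly, passing even when failed antigen or detection antibody makes every patient negative. I don't know whether ours does, and the cases vanished just as the shipment changed.

I'll request repeats with an independently confirmed, weakly positive dengue IgM serum and a negative serum in each run. Negatives count only where that positive reads positive. Until then, September's zero cannot justify withdrawing crews.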